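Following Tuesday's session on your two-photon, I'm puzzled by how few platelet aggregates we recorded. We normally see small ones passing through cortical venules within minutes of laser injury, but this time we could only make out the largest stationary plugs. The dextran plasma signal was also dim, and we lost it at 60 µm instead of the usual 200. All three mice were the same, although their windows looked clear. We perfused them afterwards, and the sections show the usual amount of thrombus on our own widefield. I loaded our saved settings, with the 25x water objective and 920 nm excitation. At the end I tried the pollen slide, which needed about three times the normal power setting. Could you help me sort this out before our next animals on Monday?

This looks like a problem with our microscope. The pollen slide was dim without an animal involved, and your sections show that the injury worked. Needing three times the power implies roughly ninefold less signal, enough to hide small aggregates and cost you that depth.

I'd check these in order, retesting the pollen after each change:

- The objective may be dirty or poorly immersed. Dried residue, oil or a bubble spoils the focus, so I'll clean it, use fresh water and check any correction collar.
- Too little light may be reaching the sample. I'll measure power under the objective at 920 nm. If it's low, comparing it with the laser output will separate a laser fault from misalignment or an attenuator problem.
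- The pulses may be too long. Normal power with weak fluorescence can mean wrong dispersion compensation or poor mode-locking, so I'll check the spectrum and optimise any compensation for brightness.
- The detection path may have changed. Saved settings don't restore manual filters or dichroics, so I'll check those and the detector gains, particularly if one channel is worse.

Could you send me a Tuesday file and an older good one with their metadata, plus your usual pollen settings? Let's test together before the weekend, and go ahead on Monday only if the pollen looks normal at its usual power. In the first mouse, confirm that dextran is visible to about 200 µm before making an injury. If we can't restore that, borrow another rig or postpone, since tripling the power risks heating and extra vascular damage.

Leave Tuesday's live aggregate counts out of your analysis as a technical failure. The histology should still be usable, with a note that the injury dose is uncertain if you used the same laser.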